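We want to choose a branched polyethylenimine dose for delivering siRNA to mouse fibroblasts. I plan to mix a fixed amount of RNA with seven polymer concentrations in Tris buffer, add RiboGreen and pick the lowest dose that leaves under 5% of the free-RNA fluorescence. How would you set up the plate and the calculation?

The customary calculation subtracts one dye-only well from everything, which assumes without checking that the polymer leaves the dye alone. Some carriers do not. Copolymers of PEG-grafted poly(N-isopropylacrylamide) and short polylysine can take roughly a quarter off ethidium fluorescence with no nucleic acid present. Whether polyethylenimine does anything similar to RiboGreen is a question for your own plate, but a lowered background could let an inadequate dose pass.

Alongside the complexes, read dye alone, free siRNA with dye, and all seven polymer concentrations with dye but no RNA. Take the difference between each RNA-free polymer well and dye alone. Judge it against the net free-siRNA signal and against the residual near your 5% cutoff. With a very faint dye background, even a large proportional drop may be unimportant.

The alternative calculation is 100 × (complex − polymer blank at that concentration)/(free siRNA − dye alone). It uses more wells and carries no guarantee of a truer answer. Adopt it if the shift is appreciable in either comparison, and otherwise choose your dose with the single blank.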